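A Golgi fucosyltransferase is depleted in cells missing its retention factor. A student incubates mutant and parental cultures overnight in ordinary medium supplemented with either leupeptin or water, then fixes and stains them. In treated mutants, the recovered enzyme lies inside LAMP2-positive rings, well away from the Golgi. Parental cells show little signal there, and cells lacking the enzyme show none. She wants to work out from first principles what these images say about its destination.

A rescued protein accumulates wherever its route is interrupted. Lysosomal content changes at the rate of delivery minus the rate of digestion, so slowing digestion reveals the destination provided delivery continues. Prolonged bafilomycin can violate that condition by neutralizing the Golgi and apparently blocking exit. Here the only drug was leupeptin, which inhibits proteases and leaves the proton pump working. The ordinary reading therefore holds. Subtract the enzyme-null background, divide lysosomal signal by whole-cell signal, and compare cultures. A larger rise in mutants supports increased delivery to lysosomes for degradation.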